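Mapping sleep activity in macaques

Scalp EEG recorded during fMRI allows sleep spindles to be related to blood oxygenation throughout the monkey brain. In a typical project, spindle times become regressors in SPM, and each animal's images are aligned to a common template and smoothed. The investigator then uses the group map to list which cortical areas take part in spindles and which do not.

A list read straight from the map may label untested cortex as uninvolved. EEG equipment can reduce local brightness, with the leads the likely cause. SPM's default mask rejects voxels that fail to exceed 80% of the global mean in any volume, and rejection in a single animal removes them from the group.

Begin by laying every individual mask and the group mask over the template. Tabulate coverage for each area, and compare gaps with the mean functional images and lead positions.

Where omitted tissue is dim but usable, multiply each animal's smoothed volumes by G / M. Here M is its smoothed mean image and G is the average of those means. Protect against near-zero M, refit both levels and inspect the masks again. A shared deficit remains and may require an explicit brain mask with a reduced intensity threshold.

Support for rescaling is slight and comes from humans, so regress spindle effects on 1 − M / G to look for residual bias. Temporal signal-to-noise ratio is unchanged. List areas without usable signal separately, as not assessable.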